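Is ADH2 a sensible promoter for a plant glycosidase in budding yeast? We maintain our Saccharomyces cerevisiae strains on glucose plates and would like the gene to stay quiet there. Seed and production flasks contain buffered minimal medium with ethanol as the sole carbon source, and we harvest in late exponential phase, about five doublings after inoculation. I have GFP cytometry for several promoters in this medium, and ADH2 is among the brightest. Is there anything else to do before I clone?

Go ahead with ADH2.

Brightness on ethanol misleads when people use it to plan an unfed glucose batch in minimal medium. Cells that have exhausted their glucose and turned to their own ethanol can give tens of times less ADH2 expression, possibly because protein synthesis is limited by then. For that process, SSA1 is a better starting candidate for two days, and HXT7 for one.

Your cells grow on supplied ethanol from the seed flask onward and are still dividing at harvest. Production involves no diauxic shift, so your reporter data already describe the right condition. The ordinary checks will do, and you can skip any that you have covered.

1. Make sure the GFP constructs share a terminator and, preferably, one integration locus, so that copy number cannot explain the ranking. Include TEF1 as a benchmark and a strain without GFP.

2. Grow them side by side in your buffered ethanol medium, sampling in early growth, midway and at harvest. Add a sample growing on plentiful glucose, since you want repression during maintenance.

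3. Run 5,000 to 10,000 cells through the cytometer straight after sampling. From mean fluorescence, forward scatter and side scatter, calculate N = FL / sqrt(FSC × SSC) to correct for cell size and complexity.

4. Express each result as percent above autofluorescence, 100 × (N / Nref − 1), where Nref belongs to the parallel GFP-free culture. Look for a low value on glucose and a high one at harvest.

5. Put the glycosidase behind ADH2 and your runner-up, then compare growth and enzyme titre. GFP cannot tell you how well your enzyme folds, and a culture that grows nicely may just be making very little.

If the titre meets your needs, keep ADH2 and start production.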